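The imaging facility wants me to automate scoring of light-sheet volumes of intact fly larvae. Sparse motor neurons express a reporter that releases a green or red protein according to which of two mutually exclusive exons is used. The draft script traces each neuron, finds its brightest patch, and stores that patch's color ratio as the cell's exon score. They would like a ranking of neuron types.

The brightest patch might be a soma in one cell and a terminal in another. Terminals can overrepresent the dominant exon relative to somata, whatever the microscope, so my script must rank within each compartment. Evidence beyond one gene is lacking, so I cannot hard-code a correction.

I will request larvae carrying the reverse color assignment. For each compartment, the square root of the product of both constructs' exon B/A ratios gives the calibrated score. I will also output log2(terminal ratio/soma ratio) per animal. Agreement in sign between constructs supports an exon effect, while opposite signs flag color.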